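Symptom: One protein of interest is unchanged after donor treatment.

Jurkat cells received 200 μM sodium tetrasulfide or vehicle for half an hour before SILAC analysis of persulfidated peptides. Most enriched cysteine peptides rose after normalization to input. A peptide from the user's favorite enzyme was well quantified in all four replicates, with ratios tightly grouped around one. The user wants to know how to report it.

Most people would first inspect the peptide's spectra and then report no detectable increase, and that is correct here. An unchanged site is harder to interpret after a short NaSH or Na₂S pulse, which may raise almost nothing and needs a polysulfide control. These cells received polysulfide, and the other peptides show that it worked.

Confirm the assignment, check for interfering peaks, and give the mean ratio with its confidence interval. Limit the claim to that site, dose, and time. Donor outcomes vary among labs, so retest before extending it to other cells.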